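Antimycin A is used to learn how cells cope when respiration is blocked. Yet one lot can halt the growth of heart-derived cells while others barely affect it, although all raise the expected stress marker. The reason is unknown. A reagent can evidently pass its check and still give results peculiar to its source.

Bear that in mind with requests like this one.

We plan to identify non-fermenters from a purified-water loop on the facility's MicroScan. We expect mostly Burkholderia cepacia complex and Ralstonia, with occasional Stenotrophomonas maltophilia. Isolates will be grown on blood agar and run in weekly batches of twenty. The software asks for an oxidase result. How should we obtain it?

Whichever product you buy is your antimycin lot, and clear-cut controls are your stress marker. Burkholderia often reacts weakly and slowly, so we suspect that some products could miss it and distort its identification. For S. maltophilia, products are known to disagree, and a positive entry alone can make MicroScan return another non-fermenter.

Buy from two manufacturers. Using shared overnight plates, test Pseudomonas aeruginosa, Escherichia coli, several confirmed Burkholderia and ideally ten confirmed S. maltophilia. Favour a product that detects the true positives, including weak ones, and reads S. maltophilia as negative. Check suspect positives with both products and retain those confirmed. Otherwise, enter the better-verified reading and recalculate without altering the wells.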